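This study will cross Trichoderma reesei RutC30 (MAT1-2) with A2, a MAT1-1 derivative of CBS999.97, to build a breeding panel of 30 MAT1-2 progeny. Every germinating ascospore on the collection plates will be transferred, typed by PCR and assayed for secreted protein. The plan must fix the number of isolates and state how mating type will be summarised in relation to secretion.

The conventional calculation assumes 1:1 segregation and calls for 60 isolates. That would supply only about 15 of the strains required, because MAT1-2 makes up about a quarter of the progeny recovered from these parents, even when no germling is passed over.

We will instead divide the target by the frequency among unselected progeny: 30 / 0.25 = 120 viable isolates on average. Since that number would fall short nearly half the time, we will add a sampling margin. About 160 isolates give at least 95% assurance, provided the frequency repeats. The reason for the deficit is unknown, and this calculation does not depend on it.

We will report the MAT1-2 fraction for the entire collection, with its 95% binomial interval, before ranking by secretion. Each secretion class will be compared with that baseline. MAT1-2 is enriched among high producers, yet remains a minority even in the top third, so their frequency will play no part in sizing the collection. Picking will continue until 160 viable isolates are established.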